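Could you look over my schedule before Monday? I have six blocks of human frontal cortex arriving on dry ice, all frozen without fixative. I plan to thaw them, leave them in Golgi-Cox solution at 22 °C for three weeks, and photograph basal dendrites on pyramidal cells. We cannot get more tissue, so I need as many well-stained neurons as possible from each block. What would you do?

Move the incubation into ice water and extend it to 30 days. At 22 °C, your thawed blocks will digest themselves, which could cost you most of your stainable neurons and many spines.

Trim them to 3 mm while barely thawed and immerse immediately in chilled solution. Keep the jars dark and iced, changing to fresh, cold solution on days 1, 8, 15, 22 and 28. Accept somewhat shorter visible dendrites.

Frontal cortex does stain cold, but the gain there is unmeasured, so compare one small adjacent piece at 22 °C.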